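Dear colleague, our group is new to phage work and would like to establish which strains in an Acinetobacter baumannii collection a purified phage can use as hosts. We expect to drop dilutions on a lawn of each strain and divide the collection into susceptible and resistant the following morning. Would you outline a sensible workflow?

Begin with your lawns, and accept every strain showing discrete plaques. Hold the rest as undecided, since in this species some phages propagate in liquid on strains where plates reveal no plaques.

Choose a strain with countable plaques as your indicator. You need one before any negative can be believed.

Inoculate each undecided strain in triplicate, using 60 µl overnight culture per 6 ml LB and 10^4 plaque-forming units (PFU) of phage per ml. Add controls containing only phage, only bacteria, and phage with an established host. Incubate for three days at 37°C and 180 rpm, with a hundredfold dilution into new medium each day. Remove live cells with chloroform, or by filtration for a sensitive phage, and titrate on the indicator.

Mere carryover ends near 1 PFU/ml or below. A titre well beyond that and the phage-only control demonstrates replication if the bacteria-only sample is plaque-free. Growth inhibition is a separate experiment.

Expect many strains to lose the phage. Provided the established host amplifies it, list those as "no infection detected", and add the amplifying strains as hosts in liquid.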